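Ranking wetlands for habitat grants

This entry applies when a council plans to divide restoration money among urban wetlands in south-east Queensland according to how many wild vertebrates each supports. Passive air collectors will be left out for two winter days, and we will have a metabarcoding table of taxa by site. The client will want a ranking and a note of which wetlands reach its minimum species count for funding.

1. Specify dry cotton gauze and DNeasy Blood & Tissue everywhere. Smaller, differently mounted paraffin gauze looks like a better dust trap, yet yields about half the taxa even with its best kit, Zymo Quick-DNA. That could push a deserving wetland below the threshold. The loss has not been pinned on the coating as opposed to size and mounting.
2. Refuse kit substitutions. Zymo removes most of cotton's advantage, and MagMAX can return no identified wild species. Mixing workflows risks ranking the methods instead of the wetlands.
3. Hang equal numbers of sterile 7.5 × 7.5 cm squares on steel rings, preferably more than twelve per site, and extract each whole. Counts are still climbing at twelve, so unequal effort distorts ranks.
4. Run Mamm02 with a human blocker and V12S-U separately. Omitting either forfeits roughly a third of the combined taxa.
5. Pilot collectors side by side at new sites, since the evidence covers only brief winter sampling in a Queensland urban wetland.
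6. Report counts as minimums, and rank only sites sampled with the same workflow and effort.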